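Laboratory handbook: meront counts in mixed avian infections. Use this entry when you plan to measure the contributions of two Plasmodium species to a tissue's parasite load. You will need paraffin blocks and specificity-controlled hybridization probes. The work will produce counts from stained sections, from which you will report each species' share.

1. Cut four consecutive 1–2 µm sections per specimen, so that regions correspond.
2. Hybridize them together in the order genus, first species, second species, genus. The genus slides matter most: in co-infected blackbirds, one specific probe pair can label fewer meronts than the genus probe, making shares of its sum misleading. Check for this in other material too.
3. Count several matched regions for species counts A and B and genus mean G. Repetition separates consistent gaps from scatter, but sparse counts remain inconclusive.
4. Use A/(A + B) if the sum closely matches G, since little is unaccounted for. If it exceeds G, examine cross-hybridization and genus staining.
5. For a shortfall beyond scatter, record 1 − (A + B)/G as unassigned and bound the first share from A/G to 1 − B/G. This keeps missed meronts visible. It is our first option, with tissue performance still unproven.
6. Leave the cause open. Lower sensitivity, possibly from folded rRNA, is an unconfirmed explanation, as are variant rRNA and a lineage undetected by PCR. None alters the bounds if the species probes are specific and the genus probe finds essentially everything. Issue the range whichever you suspect.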